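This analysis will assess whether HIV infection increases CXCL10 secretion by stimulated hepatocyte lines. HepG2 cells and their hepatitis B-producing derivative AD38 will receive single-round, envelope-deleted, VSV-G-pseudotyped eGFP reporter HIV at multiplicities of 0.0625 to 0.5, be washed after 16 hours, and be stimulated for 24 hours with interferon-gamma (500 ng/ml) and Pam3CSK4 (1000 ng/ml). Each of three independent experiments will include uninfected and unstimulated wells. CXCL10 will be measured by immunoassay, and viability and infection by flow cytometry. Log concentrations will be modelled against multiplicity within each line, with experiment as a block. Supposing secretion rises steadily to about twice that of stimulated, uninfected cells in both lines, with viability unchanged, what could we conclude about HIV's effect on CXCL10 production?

My first thought is whether eGFP, which rises with viral dose, could be driving the extra CXCL10. At a multiplicity of 0.5, I would expect roughly 40% of cells to be infected, so doubling the total would require each to secrete about three to four times as much, unless its neighbours also responded. Heavy eGFP expression can stress cells, but most infected cells here carry just one or two proviruses for under two days, and viability is unchanged. CXCL10 is already being driven hard through STAT1 and NF-kappaB, and I see little reason for modest reporter stress to triple that output. I consider it an unlikely explanation.

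I also wonder about the inoculum, since VSV-G and producer-cell material rise with multiplicity too. However, the cells are washed before stimulation, HepG2 cells respond weakly to endotoxin and foreign DNA, and any lasting priming would have to double the response to two agonists already given at high doses. Infection seems the likelier cause. The infected, unstimulated wells will show whether the preparation induces CXCL10 alone, while a reverse transcriptase or integrase inhibitor would be the way to identify which stage of infection is required.

I would therefore conclude that single-round HIV infection enhances CXCL10 secretion induced by interferon-gamma and Pam3CSK4 in a dose-dependent manner, reaching about twofold at a multiplicity of 0.5 without loss of viability. Seeing this in both lines tells me that hepatitis B is not required, and the construct shows that neither HIV envelope nor viral spread is needed. I would keep the claim to these stimulated lines, because VSV-G bypasses normal entry and a supernatant measurement cannot tell me whether infected cells or their neighbours made the extra chemokine.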